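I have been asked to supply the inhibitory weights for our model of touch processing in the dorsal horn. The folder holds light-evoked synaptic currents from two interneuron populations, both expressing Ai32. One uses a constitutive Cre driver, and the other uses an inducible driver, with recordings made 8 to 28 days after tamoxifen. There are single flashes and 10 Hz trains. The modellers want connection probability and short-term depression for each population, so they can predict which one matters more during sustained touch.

Both parameters assume that each flash fired the presynaptic cells. My biggest worry is the early inducible recordings. Opsin probably builds up for weeks after recombination, so a fluorescent cell at day 8 may never reach threshold. Averaging everything would build an artificially weak pathway into the model.

First, I will tag every file with days since tamoxifen and provisionally keep those at 21 days or more. That cutoff comes from a single line, so I need our own curve of peak photocurrent against days, measured in labelled cells at −70 mV with 500 ms of light. Any inducible groups I compare must have matching intervals. The constitutive animals need no such cutoff.

Second, I will convert current to an approximate depolarization with ΔV ≈ I × R × (1 − exp(−t/τ)), using input resistance R, flash duration t and membrane time constant τ. A hypothetical 20 pA, with 0.8 GΩ, a 5 ms flash and τ of 25 ms, yields only about 3 mV.

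Third, I need spike probability and jitter from rest at 0.1, 2 and 10 Hz for both populations, with the original preparation and light. Constitutive expression does not excuse this step. Some populations keep up at 10 Hz while others falter at 2 Hz, for reasons still untested, and dropped spikes would enter my fit as synaptic depression. If these recordings are missing, I will request them.

Fourth, I will estimate connections at a verified rate, starting with sets of ten 5 ms flashes at 0.1 Hz. I will look for short, steady latencies and confirmation in tetrodotoxin plus 4-aminopyridine. Failure during a train will not disqualify an input.

The modellers will get depression values only where spiking keeps pace. Wherever firing is unverified, I will mark a missing response as unknown instead of assigning it zero weight.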